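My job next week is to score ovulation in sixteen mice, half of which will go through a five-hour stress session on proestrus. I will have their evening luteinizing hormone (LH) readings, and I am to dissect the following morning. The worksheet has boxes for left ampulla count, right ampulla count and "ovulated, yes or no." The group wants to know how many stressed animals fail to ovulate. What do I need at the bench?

A quick "no" based on flat LH and two empty ampullae could misclassify a mouse that ovulated. Such stressed mice usually have no oocytes, but occasionally some lie further down. Very few cases are known, so I may see none.

I need fine needles to open the entire oviduct whenever its ampulla is unswollen or empty. Lower oocytes get their own box, marked "timing unconfirmed," because I cannot tell early release from quicker transport. I will change "no" to "none detected by collection" and tick it only when both tubes are empty throughout.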